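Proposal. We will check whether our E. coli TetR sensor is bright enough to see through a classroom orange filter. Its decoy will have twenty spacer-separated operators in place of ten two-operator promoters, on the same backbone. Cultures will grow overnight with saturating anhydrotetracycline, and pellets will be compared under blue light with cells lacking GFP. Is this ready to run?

Review. Moving sites into new surroundings can change their pull on a protein even when their number is fixed. Bare operators do take up more TetR than those in promoters, perhaps because they escape interference from initiation. That means more leak and an earlier response, which would matter if you wanted a midpoint or an induced-to-uninduced ratio.

You want only the fully induced brightness, judged against cells with no GFP. Saturating inducer already releases TetR from the reporter, so stronger sequestration has no repression left to relieve. Go ahead with the twenty operators and the single dose, and view equal-sized pellets side by side.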